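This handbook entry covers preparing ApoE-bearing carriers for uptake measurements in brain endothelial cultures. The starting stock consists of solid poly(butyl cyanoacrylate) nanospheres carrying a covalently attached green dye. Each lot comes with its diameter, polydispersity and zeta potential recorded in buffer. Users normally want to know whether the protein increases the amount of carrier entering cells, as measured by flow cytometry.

Size, charge and protein binding measured in buffer cannot establish that a particle will enter cells. This matters most for electrostatic siRNA polyplexes, where polysorbate 80 can abolish uptake while those readings look good, and where ApoE should therefore be added directly. Our stock consists of solid spheres, which do not depend on polymer–RNA attraction to hold together. Polysorbate precoating is well established for them, so use it as usual.

1. Disperse the spheres in buffer and check their diameter against the lot record. Aggregates settle onto cells and distort uptake readings.
2. Set aside an untreated portion, so that the baseline comes from the same lot.
3. Add polysorbate 80 to the remainder at 1% and stir for 30 minutes. This layer helps ApoE adsorb.
4. Pellet the spheres and resuspend them in fresh buffer, because excess surfactant can harm cells. Reserve some as a surfactant-only control.
5. Add ApoE to the rest, starting at 12.5 µg/mL, and allow one hour at room temperature. Titrate for each new particle size or concentration, since the available surface changes.
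6. Wash a separate aliquot by pelleting twice, then run it on SDS-PAGE beside an ApoE standard. Washing keeps free protein from being counted as bound.
7. Measure size and charge again to catch aggregation caused by handling.
8. Dose cells with untreated, surfactant-only and fully coated spheres at equal particle mass, volume and exposure time. This separates the protein's contribution from the surfactant's. Keep undosed cells for background, and check viability.
9. Wash and harvest the cells, then add trypan blue before cytometry to quench accessible dye outside them.
10. Report background-corrected uptake relative to both particle controls. Before attributing a gain to ApoE receptors, repeat with a competitor such as receptor-associated protein, since increased uptake alone does not identify the route.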